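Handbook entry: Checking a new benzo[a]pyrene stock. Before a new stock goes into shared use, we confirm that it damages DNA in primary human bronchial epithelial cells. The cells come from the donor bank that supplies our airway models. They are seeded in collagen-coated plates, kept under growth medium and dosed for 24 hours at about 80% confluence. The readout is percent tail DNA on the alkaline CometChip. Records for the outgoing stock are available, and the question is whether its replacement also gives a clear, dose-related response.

Use the standard repair inhibitors, 1 mM hydroxyurea (HU) and 10 µM cytarabine (AraC). That pair raises vehicle damage in bronchial cultures differentiated at the air-liquid interface, which need a downward titration centered on 0.25 mM and 2.5 µM. This check uses submerged, undifferentiated monolayers, which tolerate the standard amounts.

1. Prepare matching dilutions of both stocks over the range in the monolayer records. Keep DMSO equal in every well so that solvent effects cannot pass for a dose response.
2. Expose the cells for 24 hours, with and without HU and AraC. The inhibitors hold excision repair intermediates open as strand breaks. Without them, a sound stock can appear inactive.
3. Include vehicle wells in both arms, because each treatment needs a baseline that received the same inhibitors.
4. Include ethyl methanesulfonate to show that the assay detects damage. It should be positive in both arms, so it cannot confirm that trapping worked.
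5. Measure cytotoxicity in parallel wells, since dying cells also produce broken DNA.
6. Detach the cells with trypsin, neutralize it, and load a single-cell suspension into the microwells. Work promptly, because time at room temperature adds background.
7. Overlay with agarose, lyse, unwind in alkali, run the electrophoresis, neutralize and stain. Process both stocks together so that differences between runs do not affect the comparison.
8. Score median percent tail DNA for each culture and compare it with the vehicle from its own arm. Confirm that controls sit within their usual range, as you would for any run.

Accept the replacement if it gives a dose-related increase with inhibitors, similar to that of the outgoing stock, at doses that leave the cells healthy. If neither stock responds, check CYP1A1 induction before discarding anything, because benzo[a]pyrene must be metabolized to form adducts.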